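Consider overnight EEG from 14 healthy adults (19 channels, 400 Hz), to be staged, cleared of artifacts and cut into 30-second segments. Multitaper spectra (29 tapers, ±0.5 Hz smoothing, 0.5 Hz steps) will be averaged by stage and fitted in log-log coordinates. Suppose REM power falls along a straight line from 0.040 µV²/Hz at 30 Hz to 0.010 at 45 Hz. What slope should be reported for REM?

I picture the cortex during thirty seconds of REM, moving between quiet stretches and bursts of eye movements, occasionally approaching arousal. Is it still in one state throughout the segment? Its spectrum averages those moments, but both tonic and phasic periods belong to REM, and staging and artifact removal should exclude most intrusions of wakefulness. Shorter segments would divide up the same activity and, once their spectra were averaged, give nearly the same result.

Then I wonder whether the segment length and taper count could tilt the line. Thirty seconds with a half-bandwidth of 0.5 Hz gives a time-bandwidth product of 15, so 2 × 15 − 1 = 29 tapers is appropriate. Their number mainly controls the variance of the estimate. To change the slope appreciably, smoothing would need to span substantial curvature or pull in a strong nearby peak. Here it covers just 1 Hz of a 15 Hz range, and the spectrum is stated to be straight, so I expect negligible bias.

That leaves the calculation. Power falls to one quarter while frequency rises by a factor of 1.5, giving log₁₀(0.010/0.040) ÷ log₁₀(45/30) = −0.602 ÷ 0.176 = −3.42. I'd report a REM slope of about −3.4 over 30–45 Hz. It is dimensionless and corresponds to a spectral exponent of 3.4.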